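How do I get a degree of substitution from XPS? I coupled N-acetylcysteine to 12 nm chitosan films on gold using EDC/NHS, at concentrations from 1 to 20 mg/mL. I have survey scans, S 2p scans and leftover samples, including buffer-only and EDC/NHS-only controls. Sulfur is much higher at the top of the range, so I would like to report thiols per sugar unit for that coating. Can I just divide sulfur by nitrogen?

**Best answer:** First check that the chitosan is still there. Measure dry thickness by ellipsometry and include Au 4f in your survey quantification. A film thinner than the buffer-only control, with more gold showing, has partly detached. Excess thiol can apparently take the polymer's place on the metal, which could explain your extra sulfur. That explanation has not been directly observed, so also check that your full mixture was near pH 6.5, since acid removes chitosan too.

Next, fit S 2p for gold thiolate (162 eV), thiol or disulfide (164 eV) and oxidized sulfur or MES residue (168–169 eV). Exclude anything with thinning or thiolate. Thinning counts by itself because it precedes detectable thiolate.

Report no substitution value for those samples. Subtracting thiolate will not rescue them, as the remainder may not be attached to chitosan.

For the survivors, calculate total sulfur × the 164 eV area fraction, and report the lowest concentration on the plateau. Compare it with a thiol-only control for adsorption. Even then, dividing by measured nitrogen is biased, because EDC adducts contribute nitrogen of their own.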